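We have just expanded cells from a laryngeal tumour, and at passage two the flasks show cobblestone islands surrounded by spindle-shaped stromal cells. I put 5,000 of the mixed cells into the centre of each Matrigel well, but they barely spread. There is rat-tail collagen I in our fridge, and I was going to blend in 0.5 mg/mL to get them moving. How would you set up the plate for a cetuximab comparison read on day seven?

Leave the collagen out and use Matrigel alone at 4 mg/mL. Your spindle cells are probably fibroblasts, and in a crowded spot they can contract a collagen blend until it collapses around day five, before your readout. Shrinking wells could then make cetuximab look effective.

Get the cells moving through their feed. Collect medium from cancer-associated fibroblasts at 80–90% confluence, spin and filter it, and combine it 1:1 with complete Endothelial Cell Growth Medium 2. This recipe rests on few patients' cultures, so first check that untreated wells invade and stay intact for seven days.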